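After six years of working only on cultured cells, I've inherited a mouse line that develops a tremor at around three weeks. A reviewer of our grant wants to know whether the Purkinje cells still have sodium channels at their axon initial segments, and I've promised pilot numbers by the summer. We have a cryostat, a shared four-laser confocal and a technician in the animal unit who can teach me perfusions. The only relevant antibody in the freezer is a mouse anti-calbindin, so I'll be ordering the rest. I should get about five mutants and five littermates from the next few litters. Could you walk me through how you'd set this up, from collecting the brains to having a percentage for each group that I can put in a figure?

I'd order rabbit anti-Nav1.6, guinea pig anti-Kv1.2 and three cross-adsorbed secondaries to triple-stain with your calbindin. PFA or a weak antibody can hide channels unequally between genotypes, creating a false deficit, so I'd use glyoxal. It won't rescue every antibody, so practise on spare wild types until nearly all segments are positive.

At four weeks, perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0). Postfix overnight, sink in 10% then 30% sucrose and cut 20 µm sagittal vermis cryosections. Block in 10% goat serum with 0.3% Triton, then apply primaries overnight, processing both genotypes together.

Working blind, take 63x stacks from matched lobules with identical settings. Score about 50 initial segments per mouse for Nav1.6, locating them by the surrounding Kv1.2-positive basket cell pinceau, since ankyrin-G crowds the granule layer. If mutants lack pinceaux, select axons by calbindin in both groups. Record intensity as well to catch partial loss, confirming any drop with another antibody.

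Plot each mouse's percentage positive as one dot, with the group mean and SD (n = 5).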